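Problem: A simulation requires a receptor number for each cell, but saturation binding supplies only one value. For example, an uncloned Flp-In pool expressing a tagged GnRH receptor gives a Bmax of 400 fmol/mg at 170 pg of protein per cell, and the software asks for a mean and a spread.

Solution: Calculate M = 0.602 × 400 × 170, about 41,000, and regard the spread as undetermined. Resistant cells sharing an integration site may be uniform or may extend from no detectable receptor to very high levels. How often this happens is unclear. Stain the pool alongside parental cells, then resample background-corrected intensities scaled to M. Until then, run a narrow model (coefficient of variation 0.35) beside mixtures with up to half the cells negative and expresser variation up to 1.5, all averaging M. If conclusions differ, staining is essential.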